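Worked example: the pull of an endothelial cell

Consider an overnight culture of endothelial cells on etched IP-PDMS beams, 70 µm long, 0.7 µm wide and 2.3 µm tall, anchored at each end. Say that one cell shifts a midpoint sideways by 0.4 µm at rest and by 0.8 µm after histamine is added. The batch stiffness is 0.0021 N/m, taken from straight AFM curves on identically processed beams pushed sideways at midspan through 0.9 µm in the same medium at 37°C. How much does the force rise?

Multiply each deflection by the stated stiffness. For a load at midspan, F = kδ, and 0.0021 N/m is the same as 2.1 nN/µm.

This conversion goes wrong for slender, etched IP-PDMS beams when the stiffness comes from a measurement in air or from a model. A dry value overstates forces in culture about sixfold, while calculated values understate them roughly three- to eightfold. Here the stiffness comes from matching beams in the experiment's own medium, loaded at the same position and in the same direction as the cell loads them. Both deflections also lie within the straight range of the calibration curves. Immersed beams change little over two days, so the value serves for an overnight culture and is used as it stands.

At rest, the force is 2.1 nN/µm × 0.4 µm = 0.84 nN. After histamine, it is 2.1 nN/µm × 0.8 µm = 1.68 nN. The cell therefore doubles its pull, an increase of about 0.8 nN.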